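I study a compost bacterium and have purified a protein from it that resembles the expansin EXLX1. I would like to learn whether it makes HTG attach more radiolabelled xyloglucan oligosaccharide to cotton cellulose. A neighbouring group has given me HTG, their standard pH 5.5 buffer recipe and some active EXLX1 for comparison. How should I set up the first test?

EXLX1 boosts HTG strongly at pH 4.5, modestly at 6 to 6.8 and negligibly at 5.5, where HTG itself peaks. The borrowed recipe could thus hide your protein's activity. Other expansins may behave differently, so test yours against buffer at all four values, with EXLX1 as a positive control. Subtract inactive-HTG blanks, divide counts with protein by counts without, and select the best repeatable ratio whose counts are well above background. Include 0.33 mg/ml bovine serum albumin everywhere, since real stimulation should survive it and nonspecific protein effects should not.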